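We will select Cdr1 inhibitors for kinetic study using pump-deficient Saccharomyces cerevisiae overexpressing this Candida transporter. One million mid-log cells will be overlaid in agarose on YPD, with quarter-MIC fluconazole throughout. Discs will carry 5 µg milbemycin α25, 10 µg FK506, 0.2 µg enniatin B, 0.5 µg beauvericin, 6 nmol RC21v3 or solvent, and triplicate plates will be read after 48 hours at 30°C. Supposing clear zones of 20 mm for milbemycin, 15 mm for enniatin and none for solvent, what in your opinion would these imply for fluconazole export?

This strain tolerates quarter-MIC fluconazole because Cdr1 exports it. Blocking the pump lowers the MIC far below the concentration in the plate, so growth stops around an effective disc. The blank solvent disc excludes a vehicle effect.

Could the compounds simply be poisoning the yeast? Assuming agar about 4 mm deep, the zones contain roughly 0.7 mL for enniatin and 1.3 mL for milbemycin. That gives averages of about 0.3 and 4 µg/mL, with less at the edges, where growth is still prevented. Enniatin is well below its usual antifungal range. The margin is narrower for milbemycin, but these compounds generally inhibit pumps much more potently than growth, making toxicity an unlikely cause of so wide a zone. Matching discs on fluconazole-free agar would confirm this easily.

The zones therefore indicate that both compounds inhibit Cdr1-mediated fluconazole export enough to resensitise the cells, and both merit kinetic study. The 20 mm and 15 mm diameters do not rank potency, because the doses differ 25-fold and diffusion also differs.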